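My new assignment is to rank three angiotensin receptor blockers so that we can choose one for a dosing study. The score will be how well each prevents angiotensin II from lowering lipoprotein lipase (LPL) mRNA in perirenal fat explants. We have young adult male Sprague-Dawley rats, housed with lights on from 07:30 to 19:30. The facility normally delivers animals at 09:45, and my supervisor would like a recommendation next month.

I can only rank blockers if there is suppression to block, and that depends on when the fat leaves the rat. In fed animals, it responds when taken six or twelve hours after lights-on, but not detectably at lights-on or mid-dark. The likely cause is the changing supply of phospholipase C β4 (PLCβ4), which carries the signal. The usual delivery falls at an untested hour close to lights-on, so I could end up ranking noise.

1. I will arrange for euthanasia to begin at 13:30, six hours after lights-on. This matters most. Further rats will follow shortly afterward, with prompt dissection and every time logged.

2. Chow and water will stay available overnight and in transport and holding cages, since fasting depletes PLCβ4.

3. I will freeze a piece of each pad and keep other depots out. Inguinal fat responds in the opposite direction.

4. The evidence for this window is thin, so I will pilot 07:30 against 13:30, splitting each rat's fat between vehicle and 1 µM angiotensin II for 18 hours. That reference dose is far above circulating levels. Preincubation will be fixed, since I do not know how long the tissue retains its state.

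5. For each rat, ΔCt is LPL Ct minus reference Ct, ΔΔCt is treated minus vehicle ΔCt, and fold change is 2^(−ΔΔCt). I will compare ΔΔCt between the times directly and size the main experiment from its variability.

6. Each donor will then supply vehicle, hormone, blocker-only and blocker-plus-hormone wells. At matched concentrations, I will rank the blockers by how much they shrink the hormone's ΔΔCt.

7. If the hormone alone does nothing, I will withhold the ranking and check the time log, food access and PLCβ4 protein. Phorbol myristate acetate at 10-100 nM bypasses PLCβ4, so it should still lower LPL if the downstream pathway is intact.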